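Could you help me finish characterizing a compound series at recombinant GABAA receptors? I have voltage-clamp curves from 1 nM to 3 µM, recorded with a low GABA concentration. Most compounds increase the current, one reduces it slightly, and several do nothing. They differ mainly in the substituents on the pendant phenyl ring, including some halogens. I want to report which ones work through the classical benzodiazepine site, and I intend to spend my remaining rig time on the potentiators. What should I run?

Give much of that time to the flat compounds. Potentiation at the classical site can be cancelled by inhibition elsewhere, and following up only potentiators would miss it. Be especially suspicious of 4′ halogens.

1. Repeat the full curve for every flat or inhibitory compound with and without 3 µM flumazenil. Pre-apply the drugs, keep GABA near EC10, and confirm that flumazenil abolishes diazepam potentiation.
2. Calculate A = I(GABA + compound) / I(GABA) and B = I(GABA + flumazenil + compound) / I(GABA + flumazenil). Correct both against time-matched controls, since rundown mimics inhibition.
3. Collect at least four independent experiments. Accept inhibition if it depends on concentration and its plateau's confidence interval excludes 1.
4. Screen potentiators with flumazenil near their EC50 and EC80, expanding to full curves if activity survives.

Flat A with falling B is consistent with opposing actions. Similar falls in both indicate inhibition independent of the classical site. If both stay flat, test for silent binding by diazepam competition.

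Evidence for cancellation is sparse, so check any case on receptors lacking a functional benzodiazepine site, where inhibition should appear without flumazenil.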